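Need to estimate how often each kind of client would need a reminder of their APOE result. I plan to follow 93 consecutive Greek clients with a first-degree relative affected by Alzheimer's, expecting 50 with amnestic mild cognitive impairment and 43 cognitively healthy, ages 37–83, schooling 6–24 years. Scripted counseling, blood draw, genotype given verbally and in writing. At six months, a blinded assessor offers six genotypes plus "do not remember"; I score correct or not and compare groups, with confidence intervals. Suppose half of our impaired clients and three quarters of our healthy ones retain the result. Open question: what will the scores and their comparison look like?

Let's start with the counts. Half of 50 gives us 25 impaired clients who retain the result, and three quarters of 43 gives us about 32 healthy ones. Now we ask what could separate the scores from those numbers.

First, someone who has forgotten can guess correctly. If every forgetter picked randomly among six genotypes, we would see about 58% and 79%. But we offer "do not remember", and many will use it. If roughly a third guess, we get about 53% and 76%, a shift well inside our sampling error. To erase much of the gap, most forgetters would have to guess and also favour the common ε3/ε3 genotype. Some may, but lay clients who have forgotten their own result are unlikely to use genotype frequencies so systematically.

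Second, our impaired clients will probably be older and may have less schooling, which could explain part of the gap. That would matter if we were claiming that impairment itself causes the forgetting. But we want to know how often each kind of client needs a reminder, and their age and schooling are part of who comes to the clinic. Consecutive recruitment captures that mix, so the unadjusted rates are the ones we need.

So we should expect scores close to the assumed retention, perhaps a few points higher. We get about 50% correct in the impaired group, with a 95% interval of roughly 37–63%, and about 75% in the healthy group, with an interval of roughly 60–85%. The gap is about 25 points, with an interval of roughly 5–42. A sample this size will reach significance about two times in three, so the direction should be clearer than the magnitude. For planning, about one in two impaired clients and one in four healthy clients would need a reminder at six months.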